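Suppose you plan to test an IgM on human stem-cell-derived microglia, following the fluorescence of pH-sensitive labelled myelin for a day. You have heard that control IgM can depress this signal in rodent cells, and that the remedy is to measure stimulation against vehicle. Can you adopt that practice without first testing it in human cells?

Yes, because vehicle shows basal uptake whether or not the control is inert. Suppression is known for ChromPure Human IgM in BV-2 and primary rat microglia, which makes it something to check in human cells. Where it occurs, an inactive antibody can beat the isotype and appear stimulatory.

Give every plate vehicle, isotype and antibody wells, with matched buffers and IgM doses, across at least three independent experiments. Dividing the isotype signal by vehicle provides the check as you go. Adopt the design now, judging stimulation against vehicle and specificity against the isotype.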